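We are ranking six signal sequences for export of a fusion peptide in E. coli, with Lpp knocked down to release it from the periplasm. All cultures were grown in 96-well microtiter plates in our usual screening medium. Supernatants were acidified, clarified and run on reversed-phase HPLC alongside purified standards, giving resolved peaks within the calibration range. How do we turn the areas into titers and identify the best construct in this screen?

Peak area reflects only the peptide that survives sample preparation, so area equals calibration slope times titer times recovery, divided by the dilution factor. Recovery can collapse in stirred tanks with strong Lpp knockdown, probably because vesicles enclose the product, and those samples need an SDS gel. These cultures grew in microtiter plates, where acid extraction and HPLC remain usable. Taking recovery as essentially complete, titer equals blank-corrected area divided by slope, multiplied by the dilution factor. Calculate that for each well, average the replicates and rank the six constructs as usual.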